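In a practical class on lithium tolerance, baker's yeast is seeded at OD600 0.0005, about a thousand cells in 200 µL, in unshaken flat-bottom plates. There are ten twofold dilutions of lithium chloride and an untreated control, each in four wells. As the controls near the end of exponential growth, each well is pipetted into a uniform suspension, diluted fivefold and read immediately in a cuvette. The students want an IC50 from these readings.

Optical density tracks cell quantity reliably only when the cells in the light path represent the whole culture.

**1. Does the thin inoculum undermine these readings?**

It does not. Thin inocula cause trouble when a reader looks through the floor of an undisturbed well. There, sparse founders grow into separate microcolonies, and the signal depends on where they lie. Such measurements need a continuous lawn, usually from a starting OD600 near 0.01 in 200 µL. These students instead suspended each culture uniformly and measured it in a cuvette. Colony positions were erased before any light passed through, so the data can be analyzed as usual, without repeating the plate at a higher density.

**2. How should they calculate the IC50?**

First, they subtract the reading of a medium blank diluted in the same way. Second, they confirm that the readings fall within the spectrophotometer's linear range and multiply by five. Third, they divide each value by the mean of the untreated wells. Fourth, they fit the treated wells to

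y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)),

where y is relative growth, x is log10 concentration and H is the slope, which is negative for a falling curve. Finally, they raise ten to the fitted log IC50 to obtain the concentration halfway between the plateaus.

**3. How should they judge and report the result?**

They should plot all wells with the fitted curve, check that the doses reach both plateaus, and look for systematic departures from the fit. Founder sampling contributes about 1/√1000, or 3%, to variation in starting numbers. Pipetting adds its own error, so the confidence interval should come from the observed scatter. They then report the IC50 and its interval, along with the medium, inoculum and incubation time.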